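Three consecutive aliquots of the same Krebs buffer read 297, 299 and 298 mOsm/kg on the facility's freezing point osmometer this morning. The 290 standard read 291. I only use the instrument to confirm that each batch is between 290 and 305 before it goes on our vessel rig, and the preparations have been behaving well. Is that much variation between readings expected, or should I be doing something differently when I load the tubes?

Yes, that variation is expected, and there is no reason to change how you load the tubes. Your readings average 298 mOsm/kg and all fall within 1 of that, while freezing point osmometers typically have a repeatability of about 2 mOsm/kg in this range. The standard reading 291 is also well within normal tolerance.

The batch is comfortably inside your 290 to 305 window, so go ahead and use it. For routine checks, the standard and a duplicate reading of each batch are plenty.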